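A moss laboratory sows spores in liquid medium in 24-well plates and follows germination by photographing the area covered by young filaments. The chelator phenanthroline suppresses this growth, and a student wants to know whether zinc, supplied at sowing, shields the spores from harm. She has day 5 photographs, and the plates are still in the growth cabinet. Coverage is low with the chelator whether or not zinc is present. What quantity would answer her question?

Begin with what makes up the image. Before crowding sets in, coverage is roughly A = B + N × s × g. Here B is the coverage of the original spores, N is their number, s is the fraction still able to grow, and g is the new coverage per survivor.

With equal sowing, B cancels between treatments, leaving protection as P = A(combined) − A(chelator only) = N × (s₁g₁ − s₀g₀).

If the chelator holds both g values near zero, P is near zero however many spores zinc saves. Survival becomes visible only when growth can resume, which leads to this procedure.

1. Prepare duplicate solvent, zinc, chelator and combined wells from at least three independent harvests. Try 4, 20 and 100 µM chelator, with 100 µM ZnCl₂ from the start. Reduce zinc if it harms spores alone.
2. Photograph on day 5, keeping even the apparently lifeless wells.
3. Release g by giving every well 1 mL of medium without chelator or extra metal. Preserve N by gently centrifuging and returning loose spores, and check their presence with another photograph.
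4. Photograph on day 9 with unchanged settings, or later for slow growth. Confirm that new area is filaments rather than precipitate.
5. Calculate P for both dates. Test it with a beta mixed model including metal, chelator, time and their interactions, with random effects for wells nested within harvests. Correct for multiple comparisons.

Positive P during exposure means zinc supports growth, whereas positive P only afterwards means it preserves the capacity to recover. Equal regrowth calls for more chelator. No regrowth calls for less, or a shorter exposure.

These settings rest on limited evidence from chytrids, so let the dose series guide you in moss. Also compare 20 mM MgCl₂ and CaCl₂ for specificity. Rescue cannot identify a cellular target, since zinc may simply bind the chelator.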